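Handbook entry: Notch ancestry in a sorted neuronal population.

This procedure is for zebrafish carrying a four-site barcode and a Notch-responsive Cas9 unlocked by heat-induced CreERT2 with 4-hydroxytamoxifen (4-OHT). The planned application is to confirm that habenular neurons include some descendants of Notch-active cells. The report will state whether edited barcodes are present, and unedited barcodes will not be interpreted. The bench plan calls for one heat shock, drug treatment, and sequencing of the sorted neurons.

Incomplete induction causes missed cells, and it does not create false edits. A cell whose Cas9 stays locked keeps an intact barcode whatever signals it receives, while an edit found after weak induction is still a valid record.

Missed cells become a problem when someone wants to label most descendants of signalling cells, or reads intact barcodes as an absence of signal. In this system one shock leaves most brain barcodes unedited, so such projects need an early shock followed by sixteen short pulses. The present project asks only whether some edited cells exist and draws nothing from the remainder. One shock is suitable.

1. Heat the embryos once, using the usual shock of 35 minutes at 37°C at 8 hours post-fertilization. This supplies the CreERT2 needed to unlock Cas9 in a portion of the cells.
2. Keep them overnight in 10 µM 4-OHT at 28.5°C. The recombinase needs the drug, and heat alone gives no visible editing.
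3. Raise barcode carriers that express the Cas9 fluorescent marker. The marker identifies fish in which the editor has switched on.
4. Sort the habenular neurons cleanly. The claim concerns this cell type, so the edited barcodes must come from it and not from neighbouring tissue.
5. Amplify and sequence the barcodes, and look for insertions or deletions at the target sites. Expect many intact copies, since sparse labelling is normal with this treatment. A single shock also gives smaller deletions than cycling does.
6. Describe the result as presence, without converting the edited share into the proportion of neurons with a Notch history. That proportion would depend on the cells that induction missed.

If edits are present, the question is answered. Keep the single shock, and report that the population includes descendants of Notch-active cells.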